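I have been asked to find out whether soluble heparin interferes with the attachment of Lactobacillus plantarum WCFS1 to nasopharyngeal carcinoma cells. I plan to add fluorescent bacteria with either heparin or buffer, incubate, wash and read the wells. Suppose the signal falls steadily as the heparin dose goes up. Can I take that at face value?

When would this design mislead me? An added adhesin that grips both bacteria and host cells can tie them together, as full-length Lp_0018 does, and attachment climbs. I would then need a fragment that no longer binds bacteria, with the whole protein run beside it.

But I am adding only heparin. No recombinant adhesin enters these wells, and the supposed curve goes down, as it should with an inhibitor. I have nothing to truncate. I will normalize to the buffer wells and report such a decline as inhibition by heparin.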